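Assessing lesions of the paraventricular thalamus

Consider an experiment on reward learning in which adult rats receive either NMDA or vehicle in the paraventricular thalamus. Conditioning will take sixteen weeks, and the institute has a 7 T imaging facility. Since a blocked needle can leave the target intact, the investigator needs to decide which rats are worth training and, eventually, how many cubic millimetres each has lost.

These questions require separate measurements. Success is judged by T2-weighted imaging one hour after infusion, when oedema forms a distinct bright region at its greatest extent. Vehicle and unsuccessful infusions produce very little. The bright areas are summed, multiplied by slice spacing and compared with a cutoff established locally against histology. This volume is typically about five times that of the permanent lesion, and the ratio is too erratic for conversion.

Size is measured after death with NeuN, which labels neurons. Every fourth 40 µm section is taken from a random start, and the zone without neurons is outlined together with any gliosis. Volume equals summed area × 0.16 mm. The familiar alternative, cresyl violet, labels glia as well, and tracing it at low power yields only about half the volume. The shortfall grows over months, probably as gliosis recedes. If it must be used, borders need confirming at high magnification.

Support for these rules is limited and inconsistent across laboratories. Investigators should first compare scans and both stains in their own lesioned and vehicle animals.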